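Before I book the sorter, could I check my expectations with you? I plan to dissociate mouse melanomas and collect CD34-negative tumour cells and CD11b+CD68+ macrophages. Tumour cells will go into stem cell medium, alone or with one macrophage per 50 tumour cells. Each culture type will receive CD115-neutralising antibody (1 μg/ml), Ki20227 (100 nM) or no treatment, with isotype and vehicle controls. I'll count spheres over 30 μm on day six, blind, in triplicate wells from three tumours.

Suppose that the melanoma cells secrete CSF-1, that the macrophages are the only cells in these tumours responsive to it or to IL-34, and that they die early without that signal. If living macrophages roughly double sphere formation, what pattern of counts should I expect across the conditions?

CD115 is the receptor for both CSF-1 and IL-34. The antibody blocks ligand binding and Ki20227 inhibits the receptor's kinase, so both should remove the same survival signal. In untreated co-cultures, the melanoma cells supply CSF-1, which should keep the macrophages alive and able to promote spheres. With either blocker, the macrophages die early and most of that help goes with them. Anything they secrete before dying might leave a small residual benefit.

Could the treatments lower sphere counts by acting on the tumour cells directly? On your assumptions, those cells don't respond to either ligand, so there is no CSF-1 loop of their own to interrupt. Ki20227 can inhibit other kinases, notably VEGFR2, but that would only matter if sphere formation depended on them. You have given no reason to expect that, and your tumour-only wells and the antibody arm would reveal it. Both doses are reasonable for blocking CD115.

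For the sort itself, the macrophages must stay alive, so CD68 has to be stained without permeabilisation. Most of it is intracellular, so use F4/80 if the surface signal is too weak to gate on.

I would express each count relative to untreated tumour cells from the same tumour, giving you three biological replicates. On that scale, tumour cells alone should sit at about 1 whether they are untreated or given antibody, Ki20227, isotype or vehicle. Co-cultures that are untreated or given isotype or vehicle should reach about 2. Co-cultures given either the CD115 antibody or Ki20227 should fall back to about 1, or slightly above it. Each blocker should therefore roughly halve the co-culture count while leaving tumour-only counts unchanged.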